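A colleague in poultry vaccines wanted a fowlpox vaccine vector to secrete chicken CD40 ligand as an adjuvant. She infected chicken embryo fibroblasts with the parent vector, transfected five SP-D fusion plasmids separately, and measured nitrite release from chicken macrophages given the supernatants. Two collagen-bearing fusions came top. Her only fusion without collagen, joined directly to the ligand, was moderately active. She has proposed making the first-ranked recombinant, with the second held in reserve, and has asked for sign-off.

The screen is a sound way to find active designs, but the proposal needs a collagen-free recombinant built at the same time as the favourite.

Her readout reflects both the amount of protein and its potency. The amount can change when a cassette moves from a plasmid into a poxvirus genome, and collagen-bearing SP-D fusions can drop far enough to lose to a design they had beaten. Her reserve shares that feature and could fail with the favourite. Further transfections, or tests at equal protein concentration, would not expose this. The evidence comes from one partner in Copenhagen vaccinia and the cause is unknown, so in fowlpox this is a plausible but untested risk. The following steps will settle it for her vector.

1. Complete the screen by testing each collagen length, including none, with and without a flexible linker between coiled coil and ligand. A linker may improve the collagen-free fusion. Keep the N-terminal peptide and coiled coil for oligomerisation, and freeze the supernatants.
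2. Shortlist two or three structurally different, active designs, including the best collagen-free one even if it ranks lower. Construct them in parallel now, so that a failure does not cost another round of plaque purification.
3. Sequence and titre the stocks. Infect one batch of fibroblasts at the same multiplicity, and collect all media at the same time.
4. Assay serial dilutions on macrophages alongside the frozen samples and an empty-vector control. Score the dilution factor giving a fixed nitrite signal below the plateau, and compare ratios between designs in both settings.
5. Probe a reducing immunoblot for a common epitope. Little protein means a yield problem, whereas ample but inactive protein suggests poor function or assembly. Non-reducing blots show only disulfide-linked multimers.
6. Advance the recombinant with the highest reproducible activity per volume, provided it grows as well as the empty vector.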